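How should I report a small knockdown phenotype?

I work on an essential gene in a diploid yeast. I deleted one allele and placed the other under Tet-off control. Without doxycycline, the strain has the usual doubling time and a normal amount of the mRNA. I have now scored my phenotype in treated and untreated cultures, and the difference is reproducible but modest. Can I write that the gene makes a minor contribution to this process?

Best answer: Not yet. So far you can say only how much doxycycline changes this particular strain.

Your untreated cells have lost one allele and the native regulation of the other, so they may already be partial loss-of-function mutants. Normal mRNA and doubling time do not exclude that, because neither measures the process you are scoring. If most of the defect is present before treatment, repression can reveal only the remainder.

The most useful thing you can do is measure that same phenotype in the wild-type parent. Here is the full procedure.

1. Make an add-back by integrating the gene, with its own promoter and terminator, into your Tet-off strain. Start with about 1 kb of each flank.

2. Find a doxycycline dose that lowers the mRNA while largely sparing growth.

3. Assay the parent, Tet-off strain and add-back together, with and without drug, in independent cultures.

4. Let W be the untreated parent's value, U the untreated Tet-off value and R the repressed value. Report the baseline effect U/W, the repression effect R/U and the total effect R/W = (U/W) × (R/U). If the drug affects the parent, first divide R by the parent's treated-to-untreated ratio.

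5. Look at U/W first. If its confidence interval rules out any meaningful departure from 1, your original comparison is adequate. If U differs from W and the add-back restores it, the gene matters even with R/U near 1. If rescue fails, suspect a secondary mutation, a construct effect or a faulty add-back.

6. Confirm the result in another transformant. Heat or cell wall stress may also uncover weakness in untreated cells.

The add-back restores both dosage and regulation, so include the heterozygous deletion if you need to distinguish them. Even R/W may understate a true null. How often such strains start out impaired is not well established, which is why you need to test yours.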